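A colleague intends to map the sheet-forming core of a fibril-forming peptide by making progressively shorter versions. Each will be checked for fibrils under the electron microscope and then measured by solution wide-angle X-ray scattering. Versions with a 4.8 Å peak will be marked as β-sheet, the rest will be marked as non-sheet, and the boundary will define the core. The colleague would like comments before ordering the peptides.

The positive calls are sound, but the negative ones need another measurement. Capped semenogelin I fragments of about 7–9 residues can keep their β-sheets while showing a 6 Å peak and no apparent strand reflection. There, this rule can make the core look about three residues too long. Other families should be checked before the absence is trusted, and a shortened version that still forms fibrils most likely still contains sheets.

I would add amide I infrared for every fibrillar sample lacking the peak. Have the peptides exchanged to chloride, because trifluoroacetate masks that region. Make one preparation in D₂O and run portions by infrared and scattering on the same day, with aggregates in the beam. Separate preparations could differ in structure and would leave any disagreement unresolved.

Count a strong, narrow band near 1620 cm⁻¹ as β-sheet even if there is also absorption at 1640–1660 cm⁻¹, and remember that less extended sheets can appear at 1630–1635 cm⁻¹. I recommend placing the order and letting infrared set the boundary.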